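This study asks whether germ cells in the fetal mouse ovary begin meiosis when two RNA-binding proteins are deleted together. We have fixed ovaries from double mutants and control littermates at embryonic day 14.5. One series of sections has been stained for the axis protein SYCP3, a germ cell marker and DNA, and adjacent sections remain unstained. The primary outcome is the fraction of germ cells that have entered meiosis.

Confirm any SYCP3-negative result with independent readouts before calling it failed entry. We will assess meiotic chromatin morphology and stain adjacent sections for another meiotic marker, such as DMC1, accepting entry where these agree.

Losing RNA regulators can erase a marker while the transition proceeds. In C. elegans gld-1 gls-1 mutants, the axis protein HIM-3 is undetectable, yet phospho-SUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei reveal entry. That precedent rests on one worm allele combination, so comparing our readouts will test whether anything similar happens in these ovaries.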